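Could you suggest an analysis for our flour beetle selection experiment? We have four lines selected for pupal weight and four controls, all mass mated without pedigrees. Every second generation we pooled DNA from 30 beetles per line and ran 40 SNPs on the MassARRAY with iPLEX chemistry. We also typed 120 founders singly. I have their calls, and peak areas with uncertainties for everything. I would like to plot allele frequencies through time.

Start by taking each area minus its uncertainty, calling the results x (allele A) and y (B). Spurious small areas can make lost alleles seem present, and subtraction can sharpen homozygote clusters with little heterozygote movement. Exclude totals below about 3, then zero any negatives and compute p = atan2(y, x)/(π/2) in radians.

For each SNP, interpolate pools between the founders' three genotype means, anchored at 0, 0.5 and 1, clamping outside. With heterozygote correction alone, a fixed line could still look polymorphic.

Support for subtraction is thin, so compare founder plots both ways and confirm apparent allele losses individually.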